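It seems reasonable to a physiologist that blood flow measured days after clipping an artery reveals what the clip did. But the standard aortic clip in pregnant rats almost halts flow at first, and the milder deficit seen later probably reflects compensation. A delayed reading combines the original insult with everything that followed.

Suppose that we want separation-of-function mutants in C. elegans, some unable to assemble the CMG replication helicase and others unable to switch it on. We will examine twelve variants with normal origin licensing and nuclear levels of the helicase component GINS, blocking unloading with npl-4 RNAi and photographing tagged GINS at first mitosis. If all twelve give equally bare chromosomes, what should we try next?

Before making more mutants, consider the time between defect and photograph. Subsequent changes can bring different beginnings to the same end. Initiation here is the moment of clipping, and mitosis is the follow-up, although the embryo loses a signal where the rat regains one. Depleting the activator SLD-2 allows GINS recruitment but leaves little mitotic CMG, conceivably because unstarted helicases fall apart. The desired activation mutants could already be among the twelve.

Re-examine them, because bare mitotic chromosomes don't demonstrate an assembly defect. Drop npl-4 RNAi, include tagged histone, and film the female pronucleus from the end of meiosis II. Either fault prolongs condensation. Assembly mutants should lack chromosomal GINS, like cdc-45 RNAi controls, while activation mutants should hold it, like mcm-10 deletion controls. Where GINS persists, confirm that CDC-45 is there too.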